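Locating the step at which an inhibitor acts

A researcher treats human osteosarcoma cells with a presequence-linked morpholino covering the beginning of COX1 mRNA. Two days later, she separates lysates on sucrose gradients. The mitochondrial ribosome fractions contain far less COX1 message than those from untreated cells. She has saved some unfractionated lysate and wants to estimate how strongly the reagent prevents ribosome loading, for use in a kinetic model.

She must first find out how much message was available to load. It is natural to assume that a non-cleaving reagent leaves this pool intact, yet a blocking morpholino can shrink the COX1 pool early and severely. Ignoring that loss exaggerates the defect. The quantity she needs is:

Relative loading = fold change in ribosome-bound mRNA ÷ fold change in input mRNA.

If both fall equally, loading per remaining message is unchanged.

A sound measurement begins with a morpholino directed at roughly the first 40 nucleotides, titrated from about 2 µM with an endosomal delivery reagent. Confirm its action by labeling mitochondrial translation products while emetine silences cytosolic ribosomes. COX1 synthesis declines within three hours, long before the existing protein disappears.

Next, follow RNA from a few hours to 72 hours, running the gradients on early samples. Compute qPCR fold changes as 2^(−ΔΔCt), using a nuclear reference and, separately, several untargeted mitochondrial messages. Selective depletion shows up both ways and leaves mitochondrial DNA copy number unchanged, which should also be checked. Make this judgment within 48 hours, before other messages begin to slip.

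Two controls address the cause. A morpholino bound around nucleotide 200 should preserve the transcript, provided labeling confirms that it permits translation. A scrambled oligomer cannot test this because it does not bind. Then apply thiamphenicol with and without the blocker, measuring synthesis and RNA. Depletion by the drug but not the internal control suggests dependence on translation, and the combination may deepen it. Laboratories inexplicably see decreases, increases or no change with ribosome inhibitors, so an absent drug effect does not discredit the morpholino.

The depletion evidence comes from hybridization counting in a single human line. Measure it for each cell type and transcript, and do not borrow values from isolated mitochondria, where levels stay constant. Adding accelerated decay to the model would require half-life measurements.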